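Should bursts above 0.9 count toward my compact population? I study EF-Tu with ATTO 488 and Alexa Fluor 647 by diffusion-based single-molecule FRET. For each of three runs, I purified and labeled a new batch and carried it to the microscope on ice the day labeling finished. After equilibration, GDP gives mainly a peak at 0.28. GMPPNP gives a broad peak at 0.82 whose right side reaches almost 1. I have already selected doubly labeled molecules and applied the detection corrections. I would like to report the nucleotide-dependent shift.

Yes, include them and fit the whole peak as usual.

There is a known reason to question that region with your protein and dyes. Freezing and thawing the labeled material can unpredictably add a population at 0.9–1, even with flash-freezing in 25% glycerol. Someone using thawed aliquots would need to compare each with a never-frozen GDP control. Your batches went directly from labeling to the microscope on ice, so that cause is absent.

A tail is also expected. Each burst contains a limited number of photons, so molecules with a true efficiency of 0.82 will sometimes register above 0.9. Your peak position agrees with E = 1/[1 + (R/R₀)⁶] for compact protein, taking R = 41 Å and R₀ = 53 Å. Cutting the tail would undercount real compact molecules.

Fit the open and compact populations in each histogram, and divide the compact area by their combined area. Subtract the GDP value from the GMPPNP value for each batch, then report the mean shift and its spread across your three preparations.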